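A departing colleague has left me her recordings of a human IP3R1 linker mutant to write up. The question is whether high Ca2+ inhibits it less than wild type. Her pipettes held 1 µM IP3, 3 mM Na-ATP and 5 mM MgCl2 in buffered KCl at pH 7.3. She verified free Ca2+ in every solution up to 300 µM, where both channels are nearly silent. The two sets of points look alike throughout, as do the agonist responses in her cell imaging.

Millimolar ATP makes me pause, since an inhibition defect can disappear when free ATP saturates this receptor. That happens with several millimolar ATP and no magnesium. She included 5 mM MgCl2, though, which leaves about 2 mM Mg2+ in excess.

Taking the Mg-ATP dissociation constant as roughly 0.1 mM, I get free ATP ≈ 3 mM × 0.1/(0.1 + 2), or about 140 µM. That sits beside the receptor's EC50 of around 150 µM. Her channels were not saturated, and I have no reason to repeat the work with less ATP.

I'll analyze the files in the usual way. I'll calculate open probability for each patch, then fit the rising and falling sides independently to Po = A2 + (A1 − A2)/(1 + ([Ca2+]/K)^p), with limiting values A1 and A2, half-maximal concentration K and slope p. Her range reaches shutdown, so it covers the part I need.

Next I'll compare the parameters and their uncertainties between genotypes. Provided they match, I'll write that we detected no change in inhibition, consistent with the imaging, and list both total and calculated free ATP in the methods.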